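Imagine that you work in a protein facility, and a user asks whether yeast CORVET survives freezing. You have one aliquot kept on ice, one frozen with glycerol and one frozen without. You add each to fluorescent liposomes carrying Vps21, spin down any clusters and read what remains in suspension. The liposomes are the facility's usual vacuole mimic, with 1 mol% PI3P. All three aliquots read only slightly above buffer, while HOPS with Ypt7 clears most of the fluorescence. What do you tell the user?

A quick report would say that all three aliquots have died, and you might throw away perfectly good protein. Healthy yeast CORVET tethers poorly on those membranes. It wants about ten times that much PI3P. HOPS is far less particular, so your positive control could never have warned you.

Remake the liposomes with 10 mol% long-chain PI3P, and bring dilinoleoyl PC down to 37.6. Include dilinoleoyl PE at 18, dilinoleoyl PS at 4.4, dilinoleoyl PA at 2, soy PI at 18, ergosterol at 8, and diacylglycerol and fluorescent PE at 1 each. Could you just put the PI3P into dilinoleoyl PC and PE? No, that fails, and we don't know which missing ingredients are responsible. Palmitoyl-oleoyl chains fail too, perhaps because they pack too tightly.

Now repeat your storage comparison, with buffer-only and Rab-free tubes. Divide the supernatant fluorescence by the reading before the spin, and subtract that from one. Remember that ten percent is a working value with modest evidence behind it. If you can, check it by titrating PI3P with freshly purified complex.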